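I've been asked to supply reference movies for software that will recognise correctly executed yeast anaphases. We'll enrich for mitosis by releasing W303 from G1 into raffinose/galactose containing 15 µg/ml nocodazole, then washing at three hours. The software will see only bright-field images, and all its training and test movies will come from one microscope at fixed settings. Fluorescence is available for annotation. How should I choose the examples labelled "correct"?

Most people would worry about the software learning differences between instruments, but there is only one, with fixed settings.

The labels trouble me more. Any convenient marker of progression tells me that a transition happened, while "correct" claims that its prerequisites were in place. Those can come apart when a brake is released by degrees, because the system may start moving with the brake still partly on.

After washout, kinetochores reattach over as much as an hour. The remaining few probably restrain APC/C so weakly that noise can switch it on. If I chose examples by cyclin loss or completed division, I would teach the software that premature anaphases are correct. A test set labelled the same way would conceal the mistake.

In this protocol, Clb2 degradation is no certificate of checkpoint satisfaction. I should expect about six in ten fully degrading cells to begin with Mad2 still localized. Choosing late exits won't rescue me either, because slipping cells only tend to be earlier.

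I'll record Mad2-GFP and Clb2-mCherry from G1 onward, with eleven Mad2 planes at 0.3 µm spacing. Smoothed, background-subtracted Clb2, averaged over mother and bud, will give the onset. For Mad2, I'll take each cell's peak after deconvolution, maximum projection and Laplacian-of-Gaussian filtering. Only complete degraders whose peak at onset lies below 1.1 times the highest G1 value will enter the reference set, and I'll describe them as "checkpoint satisfied by Mad2 scoring".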